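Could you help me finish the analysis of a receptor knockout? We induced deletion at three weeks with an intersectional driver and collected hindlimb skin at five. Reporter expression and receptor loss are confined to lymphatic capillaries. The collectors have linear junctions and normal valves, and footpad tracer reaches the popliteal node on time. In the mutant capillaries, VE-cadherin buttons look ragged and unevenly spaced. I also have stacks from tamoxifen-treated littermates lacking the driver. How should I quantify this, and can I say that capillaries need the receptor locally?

Yes, provided the measurements bear out your impression. A standard comparison with littermates will do.

I would hesitate if your deletion had wrecked the collecting vessels. Capillaries depend on the vessels they empty into, and their buttons can become disorganized after collector damage even when they retain the gene. That is why a capillary phenotype in a pan-lymphatic knockout can mislead. Your collectors keep the receptor, look normal and carry tracer, so that explanation has no footing here.

Here is how I would proceed.

1. Put the reporter map and receptor staining in the first figure. The restriction of gene loss to capillaries, together with the healthy collectors, carries most of your argument.

2. Have a colleague code the files, then sample the same skin region in every animal. Find capillaries by their blind tips and position in the network, using markers as confirmation.

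3. Trace VE-cadherin at a consistent distance from each tip. Record the length of each button, the gap to the next one and its angle to the cell border. Gaps are normal in these vessels, so their mere presence is no defect.

4. Define normal ranges from the littermate capillaries. For each mouse, calculate the mean of each measure and the number of buttons outside the range divided by the number scored.

5. Compare genotypes with one value per mouse for each measure, accounting for litter. Give the differences with confidence intervals.

6. Describe the pattern you actually see. Ragged buttons should be called disorganized, with the word zipper reserved for orderly, continuous junctions.

If the mutants differ, write that capillary endothelium requires the receptor for normal button organization in this tissue at this age. You already have the restricted deletion that this claim calls for, and there is no reason to breed an additional collector-targeted line.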